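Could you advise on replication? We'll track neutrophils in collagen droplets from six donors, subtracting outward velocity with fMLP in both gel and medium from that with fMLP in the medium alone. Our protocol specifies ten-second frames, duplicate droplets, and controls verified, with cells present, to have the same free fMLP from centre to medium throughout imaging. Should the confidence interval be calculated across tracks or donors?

An interval is only useful if the subtraction is sound, and a treated control can carry an effect that shouldn't be deducted. Bare plastic, for example, removes bacteria, probably by adhesion, and so makes a disinfectant coating look weaker by comparison.

The droplet version arises when equal added attractant leaves unequal free attractant, possibly through adsorption to collagen. Cells then drift outward, and subtracting their drift removes real chemotaxis. Your protocol verifies the free concentration itself, however, so there is no hidden fMLP gradient to follow.

Go ahead with the subtraction, and calculate across donors, since tracks from one person aren't independent replicates. Average the duplicates, take one test-minus-control difference per donor, and report the mean of the six with its confidence interval.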